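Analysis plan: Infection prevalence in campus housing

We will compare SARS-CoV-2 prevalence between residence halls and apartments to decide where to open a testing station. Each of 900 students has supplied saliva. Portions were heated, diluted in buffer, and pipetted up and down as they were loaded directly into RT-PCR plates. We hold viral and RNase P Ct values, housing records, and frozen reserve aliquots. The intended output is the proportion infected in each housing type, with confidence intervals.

Retest the reserve aliquots using settled supernatant before calculating prevalence. Mixing during loading can transfer particulates that probably inhibit the reaction, so the existing calls may undercount infections. Confidence intervals will not account for that bias.

Because laboratories disagree on the benefit of settling, we will first check it with our reagents. A few dozen individual negative salivas will be spiked with inactivated virus before heating and tested in replicate, both mixed and settled, to compare detection and Ct.

For retesting, we will finish all mixing when the buffer is added, stand the tubes for at least five minutes, and transfer only the upper liquid. Any disturbed tube will settle again.

Some specimens can still lose viral signal despite normal RNase P. We will therefore test separately spiked aliquots of negatives, and extract RNA wherever the spike fails or infection is suspected. Prevalence in each housing type will be positives divided by resolved specimens. We will report unresolved specimens separately and note that saliva testing may still miss infections.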